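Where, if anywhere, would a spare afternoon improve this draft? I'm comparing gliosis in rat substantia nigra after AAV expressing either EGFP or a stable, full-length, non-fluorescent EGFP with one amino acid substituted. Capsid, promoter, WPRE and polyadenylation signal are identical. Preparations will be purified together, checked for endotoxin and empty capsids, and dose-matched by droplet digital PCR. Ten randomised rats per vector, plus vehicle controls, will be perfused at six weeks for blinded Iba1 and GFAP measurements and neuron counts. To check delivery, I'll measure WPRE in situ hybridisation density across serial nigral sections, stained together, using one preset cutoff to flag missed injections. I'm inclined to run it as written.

A stable, full-length protein differing by one residue is a close control for EGFP. Both groups bear the burden of transcribing, translating and accumulating a foreign protein, while vehicle shows what the surgery alone does. Differences between preparations could masquerade as a transgene effect, but parallel purification, endotoxin and empty-capsid checks, and droplet digital dose matching already cover the likely causes.

The delivery measure is where I would look for unequal treatment of the groups. WPRE hybridisation mainly reports transcript abundance, so one cutoff would be unfair if one message were much less stable. That could happen with an untranslated control or a premature stop codon. Here both messages carry complete reading frames and identical regulatory elements, and a single missense change gives me little reason to expect different decay. The probe target is identical, detection does not depend on the protein fluorescing, and staining together limits batch variation. A separate experiment comparing transcript levels would be unlikely to alter anything.

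Could toxicity erase the evidence of a good injection? Losing transduced neurons by six weeks would lower WPRE density, so that is a risk if damage is extreme. But the cutoff is there to flag misses, which leave little signal in the nigra, whereas partial cell loss should leave labelled survivors across the serial sections. Those sections also show where the vector went, and the planned neuron counts and glial stains would make a devastated nigra hard to mistake for an untouched one. The draft already collects what is needed to interpret a flag.

Ten rats per vector may not resolve a subtle difference, though an afternoon would not change that, and randomisation and blinding protect the comparison from the obvious biases. Six weeks gives a single view of the response, but a reasonable one, since expression should be established and the acute surgical reaction largely settled.

I don't see a place where the extra afternoon would buy a more trustworthy result. Run it as written.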